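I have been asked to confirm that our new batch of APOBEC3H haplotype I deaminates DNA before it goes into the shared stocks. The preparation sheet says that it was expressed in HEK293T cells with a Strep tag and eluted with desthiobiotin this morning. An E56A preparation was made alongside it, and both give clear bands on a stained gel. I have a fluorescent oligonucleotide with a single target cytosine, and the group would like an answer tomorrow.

Is the eluate a fair thing to test? I remember that haplotype I can be active on glutathione beads and then show nothing once released. That observation concerns the GST fusion made in insect cells. With that construct, I would put freshly washed beads straight into the reaction and would not call the enzyme dead because its eluate was blank.

This batch has a Strep tag, comes from human cells and was released with desthiobiotin. Haplotype I keeps its activity through that route, so I will run the ordinary assay in solution.

I will match the wild-type and E56A amounts from the stained gel and incubate each with 100 nM oligonucleotide for two hours at 37°C. Uracil DNA glycosylase, alkali and a denaturing gel come next. After subtracting background, I will divide the product intensity by the sum of product and uncut substrate. The mutant and a tube without glycosylase should show no product, while a uracil-containing oligonucleotide should be cleaved. I can start this afternoon with the tubes I was given.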